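A large change in one component looks small when it is merged with components that stay put or move the other way.

The kinase Akt, for example, binds only a tiny share of a certain protein complex. It can alter that share markedly, yet a sample of all the complexes looks unchanged. The effect appears when one captures Akt and examines just the complexes attached to it.

Likewise, a metal can disturb bacteria while barely changing their initial growth rate. That rate blends top speed with apparent affinity for nutrients, and shifts in the two can offset each other. Estimating both, in each phase of growth, exposes the disturbance. In both cases, the parts must be read individually.

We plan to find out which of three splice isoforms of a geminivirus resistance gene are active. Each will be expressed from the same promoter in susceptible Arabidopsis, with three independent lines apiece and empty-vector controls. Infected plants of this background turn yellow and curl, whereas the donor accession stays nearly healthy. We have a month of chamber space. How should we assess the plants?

Disease here has two components, and the handiest measure, an overall grade borrowed from mapping, would merge them. A responsive symptom would be buried like Akt's share of the complexes, and an active isoform could be labelled inactive. Neither analogy tells us which symptom will respond.

It is known, however, that a single gene in this system can suppress yellowing and lower viral DNA at least tenfold while curling continues. Give each symptom its own blind score from 1 to 5 at about 10, 14 and 28 days, and never add them or take the maximum. Test each against the empty-vector plants, and run qPCR on young leaves. Call an isoform active when its lines reproducibly reduce virus and at least one symptom, without demanding the donor's health. Before calling one inactive, confirm that its protein accumulates.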